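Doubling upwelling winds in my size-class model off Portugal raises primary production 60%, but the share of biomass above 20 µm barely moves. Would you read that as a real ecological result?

Not yet. Stronger upwelling off Portugal usually favours large diatoms, so I'd first suspect the grazing formulation. Strong prey switching, or a fast-responding grazer for every size class, can hold biomass shares nearly fixed while production rises. Giving every grazer the same low-prey refuge can also overprotect small cells.

Before rerunning, map the share for phytoplankton alone over the shelf during upwelling, since an annual or domain mean can hide a coastal shift. Check the baseline too, because a share already near 80% has little room to grow.

If it is low and flat there too, compare growth and losses per unit biomass by class. If the refuge is shared, try both winds with a feeding threshold of 0.012 V^0.27 mmol C/m³ (V is grazer volume in µm³), as a sensitivity test since that scaling is uncertain. If grazing on large cells rises to cancel their gain, repeat both wind cases with weaker switching or halved ingestion rates for the large grazers. Quadratic phytoplankton mortality can also pin the shares, so reduce that if it dominates. If offshore export or deeper mixing cancels the gain instead, the result may well be real, as cells can leave the shelf before a bloom develops. An intermediate wind run would reveal a peak between your two cases, especially if you doubled speed, which roughly quadruples stress.

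I'd call it ecological if it survives those changes and the model reproduces the observed rise in large-cell share with total chlorophyll.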